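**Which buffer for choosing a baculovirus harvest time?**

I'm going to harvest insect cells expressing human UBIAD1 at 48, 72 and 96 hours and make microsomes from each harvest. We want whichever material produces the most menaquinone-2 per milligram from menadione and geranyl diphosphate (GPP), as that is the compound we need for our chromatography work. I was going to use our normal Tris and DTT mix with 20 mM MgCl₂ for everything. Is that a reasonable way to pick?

**Best answer**

That will work, and the deciding detail is that you're using GPP.

The time to question the usual magnesium is when you feed these microsomes geranylgeranyl diphosphate, or rank it against shorter donors. At 100 nM of that donor, supplementation reduces menaquinone-4 output. Anyone doing that should check their own magnesium and pH, since reports differ from lab to lab, and the purified yeast-expressed protein at 10 µM donor likes both magnesium and a lower pH.

With GPP, human UBIAD1 in insect microsomes makes more product as MgCl₂ climbs from 1 to 30 mM. Your 20 mM sits inside that helpful range. You're also choosing a harvest using the very reaction you want it for, so there is no donor ranking to distort.

I'd do it like this:

1. Prepare all three harvests identically, and resuspend them in the same storage buffer so that carryover into the assay is equal.

2. Measure total protein and dilute the stocks to a common concentration.

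3. Mix enough of your normal buffer, with its 20 mM MgCl₂, for the whole comparison. Use the same menadione and GPP stocks throughout.

4. Run a short time course at two protein loads, and pick conditions where product scales with both. Otherwise, a good harvest and an excellent one may reach the same plateau.

5. Assay each harvest in triplicate, alongside control microsomes without the human enzyme.

6. Quench, add your internal standard, extract under dim light, and quantify menaquinone-2 against a calibration curve.

7. Subtract the control, then divide the amount of product by incubation time and milligrams of protein.

Pick the harvest with the highest specific activity, taking the earlier one if two are indistinguishable, and keep the magnesium in when you scale up.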